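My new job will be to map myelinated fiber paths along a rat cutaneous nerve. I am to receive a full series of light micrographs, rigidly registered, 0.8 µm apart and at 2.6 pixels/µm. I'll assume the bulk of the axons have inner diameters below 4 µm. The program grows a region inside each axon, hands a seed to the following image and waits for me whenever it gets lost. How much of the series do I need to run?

I'm tempted to thin the stack, but my effort goes into rescuing the program, so I need to think about total rescues. That total is the number of steps multiplied by the failures per step. With axons this fine, thinning pushes the second factor up more than it brings the first down. Going to 1.6 µm would cost me around a third more rescues, and 2.4 µm close to half as many again. Seeds probably miss the small interiors as outlines wander and change over the longer gap.

I'll confirm my size assumption on one image by measuring areas inside the myelin and taking d = 2√(area/π). An area of 12.57 µm² corresponds to 4 µm, which is only a rough dividing line.

Even the full stack will halt about five times per axon per hundred images. I also need time to look for unannounced swaps and for traces sitting in pale spaces between sheaths.

Since the images come ready made, skipping would save me no microscope time. I'll run them all.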